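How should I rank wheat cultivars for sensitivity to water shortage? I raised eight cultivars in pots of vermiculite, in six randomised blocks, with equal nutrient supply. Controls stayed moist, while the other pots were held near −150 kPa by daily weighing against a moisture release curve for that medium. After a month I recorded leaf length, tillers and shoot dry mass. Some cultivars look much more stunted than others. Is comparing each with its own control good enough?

Yes, that comparison suits your experiment. It becomes misleading when drying also hardens the medium. Even loose loamy sand can go from about 0.3 to 1 MPa under moderate drying, and impeded roots restrict wheat shoots even with plenty of water. In such soil you would need resistance measurements, root diameters and a separate test in loaded wet sand to help untangle the causes.

Your plants grew in vermiculite, which barely hardens as it dries. That competing explanation is absent, so you can proceed with the ordinary analysis.

1. Convert the daily weights to matric potentials and confirm that the cultivars experienced similar drying. Larger plants empty their pots sooner, so note any that spent longer at the target or overshot it between waterings.

2. Choose a primary trait, such as shoot dry mass or the final length of a particular leaf. Use the same leaf position on every plant.

3. For each cultivar in each block, divide the dry value by the control value. Ratios stop a naturally small cultivar from looking sensitive merely because it is small.

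4. Fit the logarithm of the trait to block, cultivar, watering and the cultivar-by-watering interaction. The interaction tests whether proportional losses differ among cultivars. Analyse tillers separately with a model suited to counts.

5. Back-transform each cultivar's dry-minus-control contrast to obtain its ratio and confidence interval. Rank the ratios, with the lowest indicating the greatest sensitivity, and test differences directly before claiming that neighbouring cultivars differ.

If the interaction holds up, you can reasonably report differences in sensitivity to water shortage. State the medium, matric potential and plant age alongside the ranking. It describes early growth under these conditions, and any claim about grain yield in the field would need its own test.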